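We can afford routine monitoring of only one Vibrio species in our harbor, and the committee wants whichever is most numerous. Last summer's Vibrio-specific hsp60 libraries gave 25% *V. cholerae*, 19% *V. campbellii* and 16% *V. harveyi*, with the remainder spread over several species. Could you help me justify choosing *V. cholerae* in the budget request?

Vibrio hsp60 reads tend to overrepresent *V. cholerae* and *V. vulnificus*, possibly through primer affinity and because each has the gene on both chromosomes. A quarter of reads may be only about a tenth of cells, so your leader may not lead. Evidence for that size is narrow, so check before committing. Extract and sequence an even mixture of counted cells of your harbor species, and calculate each efficiency as read share divided by cell share. Divide harbor shares by these efficiencies, rescale to 100%, and choose once the correction also recovers uneven mixtures.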